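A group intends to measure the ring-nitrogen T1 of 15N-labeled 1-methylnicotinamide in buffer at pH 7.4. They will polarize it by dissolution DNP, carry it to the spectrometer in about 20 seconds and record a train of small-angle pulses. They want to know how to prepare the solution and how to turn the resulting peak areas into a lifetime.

Dissolve the sample directly in the pH 7.4 buffer and transfer it as usual. The reason follows from what makes up the first signal:

S₀ = K × c × P × f × sin θ.

Here K is the instrument response, c is concentration, P is polarization at dissolution, f is the fraction surviving until acquisition, and θ is the flip angle.

For nicotinamide itself, whose ring nitrogen is exposed, f is effectively zero after neutral transfer in at least one setup. Transfer at pH 12–13 preserves the signal there, though later neutralization removes about 80% of it. Results vary among labs, so people using that compound should compare both routes on their own equipment.

This sample, however, is 1-methylnicotinamide. Its methylated ring nitrogen keeps its polarization through neutral transfer, so f is already useful. A detour through base and acid would add handling time without solving any problem.

Now consider the pulse train. Each pulse leaves a fraction cos θ of the longitudinal polarization, and each interval TR leaves a fraction exp(−TR/T1). After n pulses and intervals,

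Sₙ = S₀ × [cos θ × exp(−TR/T1)]ⁿ.

Taking logarithms gives a straight line against n, with slope

m = ln(cos θ) − TR/T1.

Rearranging gives

T1 = TR / [ln(cos θ) − m].

The transfer affects the intercept but not this slope, so it only needs to deliver enough signal for a good fit.

In practice, calibrate the flip angle first. Polarize the sample, dissolve it in the buffer, transfer it promptly and start the pulses at a fixed TR. Integrate the ring peak in each spectrum, fit the logarithms of the areas that stand well above the noise, and calculate T1 from the slope. Record the final pH, temperature and field alongside the value. For this measurement, the group should keep the sample neutral from dissolution to detection.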